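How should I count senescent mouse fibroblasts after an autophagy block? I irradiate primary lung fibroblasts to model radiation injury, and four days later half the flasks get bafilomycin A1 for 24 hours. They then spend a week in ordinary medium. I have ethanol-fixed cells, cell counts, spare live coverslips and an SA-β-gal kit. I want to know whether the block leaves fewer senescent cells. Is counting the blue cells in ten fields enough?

Score cell size, arrest markers and DNA content, and leave blue staining out of your definition. SA-β-gal is a lysosomal enzyme activity, and a day of bafilomycin can leave it nearly undetectable a week later in cells that otherwise look senescent. Counting more fields would still suggest false clearance.

Give your coverslips EdU for 24 hours, then stain for p21. Count cells that are enlarged, p21-positive and EdU-negative, using the 95th percentiles of unirradiated cells as size and p21 cutoffs.

Run the fixed cells through a cytometer with propidium iodide and RNase. Report the fraction of intact singlets above 4C, and multiply by the cell count for a number per flask. Fibroblasts often arrest at 2C or 4C, so rely on the imaging if polyploid cells are scarce. Measure death and follow regrowth too.

The evidence for this interference is narrow and comes from cancer cells, so check it in yours. The kit should roughly match your imaging score after irradiation alone. If only the blue signal disappears after bafilomycin, suspect the stain.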